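To measure what one immune cell secretes, researchers place it in an open microscopic particle that captures its antibody. While the particles share liquid, escaped antibody also coats those holding other cells, creating false producers. In general, a signal that can travel marks whatever retains it, regardless of who made it.

**Worked case**

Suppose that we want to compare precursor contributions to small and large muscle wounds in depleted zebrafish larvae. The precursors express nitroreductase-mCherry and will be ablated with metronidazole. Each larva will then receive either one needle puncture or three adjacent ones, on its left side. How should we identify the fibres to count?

Again, label will be set loose beside something able to retain it. Ablated precursors take the place of secreting cells, and injured fibres are the probable traps. Counting everything red would overestimate contribution, perhaps especially where more fibres are damaged.

After ablation, a wounded fibre can turn red rapidly and temporarily without receiving any precursor. We therefore image each myotome before injury, a few hours afterwards and daily for about three days. We exclude fibres labelled beforehand and those that redden early and fade. Only lasting new label, beginning at about one to two days, qualifies as candidate repair. Because larger wounds heal more slowly, we set that window separately for each wound size from vehicle controls.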